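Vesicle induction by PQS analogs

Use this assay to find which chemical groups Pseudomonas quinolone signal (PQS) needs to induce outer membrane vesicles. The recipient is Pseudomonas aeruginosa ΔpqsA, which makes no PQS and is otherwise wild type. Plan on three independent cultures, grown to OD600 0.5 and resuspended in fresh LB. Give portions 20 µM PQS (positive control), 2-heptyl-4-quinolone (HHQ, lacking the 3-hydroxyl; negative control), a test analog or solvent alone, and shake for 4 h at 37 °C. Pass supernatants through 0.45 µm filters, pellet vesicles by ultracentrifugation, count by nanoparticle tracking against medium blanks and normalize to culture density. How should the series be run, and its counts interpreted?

The natural reading is that counts above solvent identify active structures, with HHQ marking the inactive baseline. However, ΔpqsA retains PqsH, the monooxygenase that converts HHQ to PQS. Four hours of aerated growth to high density gives it ample opportunity, so HHQ will probably induce vesicles, making the 3-hydroxyl look dispensable. Other analogs with an open 3-position may also be hydroxylated. Run the series in a ΔpqsA ΔpqsH double mutant, compare particles per OD with solvent and PQS, and confirm by LC-MS that HHQ-treated cultures contain no PQS. In the single mutant, induction cannot be assigned to the structure added, and HHQ is not a valid negative control.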